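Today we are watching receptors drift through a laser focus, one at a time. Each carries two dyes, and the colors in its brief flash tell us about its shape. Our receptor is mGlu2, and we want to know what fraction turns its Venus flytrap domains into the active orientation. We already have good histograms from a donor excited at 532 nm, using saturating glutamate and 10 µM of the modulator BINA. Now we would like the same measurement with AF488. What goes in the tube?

You put in 1 µM BINA, a tenth of what you used before. Copying the old recipe is tempting, but BINA raises the fluorescent background when you excite at 488 nm. Divide 10 µM by 50 pM and you get 200,000 ligand molecules per receptor. They hardly need to glow at all to hide your flashes. At 1 µM you can pick out the bursts, and with saturating glutamate you still get full reorientation.

First, mix 30 to 100 pM labeled receptor with 10 mM glutamate and 1 µM BINA. For AF488/AF647, a suitable buffer is saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Make the BINA stock ten times weaker so that you add the same amount of solvent.

Second, measure blanks without protein, with and without BINA, at your actual laser power. Your burst threshold is roughly one over the maximum interphoton time, so 0.16 ms means about 6 kHz. You want to be well below that.

Third, correct every channel in every ligand condition separately. Corrected counts equal raw counts minus the product of background rate and burst duration. Leave donor background in, and FRET reads too low while stoichiometry reads too high. Could you just subtract and stay at 10 µM? No, because you cannot correct a burst you never found.

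Fourth, check on your green-excited reorientation sensor that both doses give the same active fraction. A closure sensor won't tell you, since saturating glutamate already closes most domains by itself.

Fifth, compare the dye pairs by state populations, because their raw efficiencies differ, and report each dose.

The evidence for this background is qualitative and comes from one setup, so treat 1 µM as a working value and trust your blanks. Recheck saturation whenever you change detergent, agonist or receptor variant.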